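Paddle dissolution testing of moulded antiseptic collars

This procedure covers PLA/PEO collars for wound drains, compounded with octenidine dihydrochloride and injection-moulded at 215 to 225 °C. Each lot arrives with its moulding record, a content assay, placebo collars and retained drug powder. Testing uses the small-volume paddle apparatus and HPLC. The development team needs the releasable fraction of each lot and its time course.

The important detail is that the drug was in the melt at around 220 °C. Octenidine can emerge from such heat active but poorly water-soluble. Water may then draw out only traces from a collar whose load is mostly releasable.

1. Heat retained powder to match the recorded compounding and moulding cycles. Untreated powder could give a misleadingly high solubility.
2. Dissolve 20 g Tween 20 in 980 g water, and determine the heated powder's solubility, S, in it at 37 °C. Compare both powders in water too, because the supporting evidence is slight and comes from printed parts.
3. Set the volume, V, to at least 3M/S, where M is the collar's assayed drug content, and cover the paddle. These first three steps matter most, since they stop saturation from capping the curve.
4. Stir one weighed collar per vessel at 37 °C and 100 rpm. Include vessels of water and simulated wound fluid, as Tween probably overpredicts release in a patient.
5. Withdraw 1 mL after 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours. Return an equal amount of warm medium to hold the volume constant.
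6. Confirm that heated and unheated drug give matching HPLC peaks, so that calibration is valid. Detect at 280 nm with standards and placebo blanks in every medium, because medium components can absorb there.
7. Report (CₙV + vΣCᵢ)/M, where Cₙ is the present concentration, v the aliquot volume and ΣCᵢ the total of previous concentrations. The second term restores drug removed by sampling.
8. Extract the spent collars to verify that released and residual drug add up to M.
9. Attribute poor release in water to the medium when Tween release is high, noting that wetting may contribute. Attribute it to polymer retention when both are low and the drug is recovered. Test antimicrobial activity separately, because slowly releasing parts can still work.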